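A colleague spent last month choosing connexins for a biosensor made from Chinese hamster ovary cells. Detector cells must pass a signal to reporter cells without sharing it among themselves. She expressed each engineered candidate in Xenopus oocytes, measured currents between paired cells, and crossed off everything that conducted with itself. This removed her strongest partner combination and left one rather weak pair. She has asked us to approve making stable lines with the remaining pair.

Restore the strong combination to the shortlist and judge it in mammalian cells before making lines. An oocyte self-current can be absent in a mammalian host, so her filter may have removed a good sensor component. This discrepancy is sparsely documented, and her candidate could still fail.

She should co-culture green-tagged and far-red-tagged HEK293FT transfectants, testing each variant with itself, its partner, Cx36 and Cx43 in about six replicates. After excluding doublets, she should compare 100 × dual-labelled cells / transfected cells with known incompatible controls. A negative counts only if the protein reaches the membrane.

Dual patch recordings should follow in cells lacking Cx43 and Cx45, beginning with ten pairs per condition. The combination passes if partners conduct and both self-pairings match untransfected cells closely enough to exclude troublesome signal spread. That verdict overrides the oocytes. Persistent unwanted coupling would justify redesign.

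She should then repeat the self and partner comparisons in the hamster cells, including untransfected cells to reveal any native coupling.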